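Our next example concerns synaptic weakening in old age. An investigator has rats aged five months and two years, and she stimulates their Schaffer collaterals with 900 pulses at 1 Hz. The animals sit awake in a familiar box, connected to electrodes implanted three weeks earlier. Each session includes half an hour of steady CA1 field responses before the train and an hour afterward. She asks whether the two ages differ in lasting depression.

When would we worry about the clock? In acute slices, this depression develops its full size only hours after cutting, and old tissue takes longer. There we would induce at about 5–7 hours and verify that both ages had leveled off. But she is recording from awake animals. Nothing has been sliced, so there is no recovery from slicing to wait out. She should proceed normally, expressing each rat's slope 30–40 minutes after the train as a percentage of its baseline and comparing the ages with one value per animal.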